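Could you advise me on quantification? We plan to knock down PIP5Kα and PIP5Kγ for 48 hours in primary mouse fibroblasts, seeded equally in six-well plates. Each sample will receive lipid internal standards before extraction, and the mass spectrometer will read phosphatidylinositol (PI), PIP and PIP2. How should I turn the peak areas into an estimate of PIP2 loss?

Most people would worry about uneven extraction, but standards added beforehand take care of that. You still need something to represent cell input, and every candidate comes from treated cells. If treatment shrinks a divisor, everything divided by it looks larger. Bacterial promoters can seem stronger than they are because the inducing signal and its regulator, by an unknown route, repress the reference promoter.

Your obvious divisor is PI, which this double knockdown can lower in an epithelial line without harming viability. That is only grounds for suspicion in fibroblasts, but it would hide PIP2 loss and make PIP seem to pile up, mimicking compensation.

So examine PI first, against its standard alone, with cell counts alongside. Divide by it only if the confidence interval excludes a shift that would change your conclusion. Otherwise, report each lipid against its standard and cell number or protein. These may be too noisy, in which case call the loss undetermined and run a 30-minute pan-PIP5K inhibitor dose series, checking PI again.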